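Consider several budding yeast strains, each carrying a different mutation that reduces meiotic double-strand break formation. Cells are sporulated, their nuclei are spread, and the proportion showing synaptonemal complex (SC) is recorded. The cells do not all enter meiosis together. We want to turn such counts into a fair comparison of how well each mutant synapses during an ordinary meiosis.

A nucleus shows SC when it is in prophase and has made enough breaks to support synapsis. Thus, approximately, observed SC fraction = fraction in prophase × probability of SC within prophase. We want the second factor.

Deleting NDT80 raises the first factor, but also changes the second, probably because breaks accumulate with time. Prolonged arrest lifts that probability from near zero to near one for some alleles and barely moves it for others. An allele-specific gain cannot be divided out using wild type, and need not preserve rank.

We must therefore remove the first factor by selection. Keep NDT80 intact, fix the temperature, and harvest isogenic strains at their individually measured prophase peaks. Select at least 100 nuclei carrying the prophase marker Red1. Since one Zip1 line may be a polycomplex, require two for partial SC and lines throughout for full SC. The estimate is (partial + full) / Red1-positive nuclei, with full / (partial + full) describing completeness.

The extra breaks are inferred, and bias from brief SK1 arrest is unestablished. Parallel NDT80 cultures would test for that bias.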